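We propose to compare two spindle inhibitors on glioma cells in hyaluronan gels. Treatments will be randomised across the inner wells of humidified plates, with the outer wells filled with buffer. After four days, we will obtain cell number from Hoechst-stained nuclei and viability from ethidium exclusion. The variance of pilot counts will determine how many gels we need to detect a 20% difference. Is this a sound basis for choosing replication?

Evaporation would be the usual objection to a four-day assay, but your plate layout deals with it.

My concern is that the drugs act on the material by which you find the cells. When an insult weakens an identifying signal, affected cells are missed systematically, and replication only makes the wrong answer more precise. Blood analysers do this with isolated neutrophils, which release the enzyme used to recognise them and are then undercounted.

Your equivalent of that enzyme is nuclear staining. An inhibitor that suppressed it would seem to remove more cells, while one that mainly fragmented nuclei could seem to remove fewer. Either error might exceed your 20%.

I can't say that these drugs do so. However, high-dose FDI-6 can leave about half of renal carcinoma cells without a Hoechst-visible nucleus, by an unknown mechanism, and ethidium need not label them. Please add 2 µM calcein-AM for 30 minutes to the pilot, outline bodies independently of DNA, and include dead cells. Report absent and fragmented nuclei for each drug, and verify totals by blinded manual counts. If nearly every body has one nucleus in all conditions, your calculation can stand. Otherwise, count bodies throughout, and choose replication from their variance between gels.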